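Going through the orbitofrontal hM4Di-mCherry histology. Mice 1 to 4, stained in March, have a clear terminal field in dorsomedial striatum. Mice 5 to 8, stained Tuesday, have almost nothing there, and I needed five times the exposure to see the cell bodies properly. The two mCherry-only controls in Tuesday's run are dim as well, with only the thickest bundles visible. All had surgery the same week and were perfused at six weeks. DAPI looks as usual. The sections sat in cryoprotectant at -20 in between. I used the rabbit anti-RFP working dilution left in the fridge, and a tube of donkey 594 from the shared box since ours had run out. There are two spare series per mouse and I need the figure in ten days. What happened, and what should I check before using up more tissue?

Tuesday's staining most likely failed, since even the mCherry-only controls are dim. My first suspect is the stored anti-RFP dilution, especially if it dates from March. Next is the borrowed secondary, which could be degraded or against the wrong species. Storage damage is unlikely in cryoprotectant at -20.

Before using tissue, check that the tube says anti-rabbit, since donkey is only the host. Then reimage a March slide at its original settings. If it is still bright, the microscope is fine.

Next, take three spare sections from one control mouse. Stain one with fresh primary and new secondary, one with old primary and new secondary, and one with fresh primary and the borrowed secondary. Add a section from mice 1 to 4 with all fresh reagents to check storage. Order the secondary today, ideally the product you used in March, and borrow a proven one meanwhile. This takes about two days.

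Once it works, stain one spare series from mice 5 to 8 and the controls, alongside a few sections from mice 1 to 4, and image at matched settings. That fits your deadline and leaves a series in reserve. Tuesday's sections can probably be restained too, if you can recover them. Only if terminals stay faint beside bright controls would I question those injections.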